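Once a response has hit its ceiling, it stops reporting the strength of whatever drives it.

Male hybrid fruit flies can refuse another species' females entirely even after a chromosome segment from that species has shifted their taste. The remaining deterrents probably suffice. Hybrid females, which are less off-putting, let the difference show.

In smooth muscle, a drug that opposes cyclic AMP signalling can appear to do nothing to the calcium response at a maximal dose of stimulant, probably because a little active kinase is enough. Lower doses reveal the lost sensitivity. Both fields learn more by easing off the stimulus.

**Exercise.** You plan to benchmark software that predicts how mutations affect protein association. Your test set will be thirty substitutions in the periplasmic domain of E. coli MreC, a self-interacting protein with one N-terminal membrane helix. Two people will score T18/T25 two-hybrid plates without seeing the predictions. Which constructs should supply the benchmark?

**Solution.** Every "harmless" label will rest on undiminished output, which means little near a ceiling. Full-length MreC is the natural choice, but behaves like the wholly rejected female or the maximal dose: defective variants can score as strongly as wild type. Correct predictions would then be counted as false alarms. Concentration in the membrane and bridging by partners are both possible reasons.

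For MreC, the practical way to ease off is to delete the anchor and keep the domain in the cytoplasm. Build N-terminal T18 and T25 fusions to residues 33–367, with no export signal and each substitution in both. Verify strong wild-type color against empty vectors, and blot the negatives so that degradation is not mistaken for lost binding. Take your labels from these constructs, checking a few of each class by crosslinking the full-length protein in cells.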